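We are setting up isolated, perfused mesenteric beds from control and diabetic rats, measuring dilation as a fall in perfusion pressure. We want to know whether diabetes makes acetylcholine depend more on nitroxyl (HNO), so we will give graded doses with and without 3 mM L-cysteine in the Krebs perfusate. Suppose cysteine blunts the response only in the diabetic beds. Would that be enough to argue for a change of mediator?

The usual approach is to compare cysteine's effect between groups, but that assumes it scavenges equally well in both. In rat mesenteric arteries in Krebs lacking a chelator, it inhibits the HNO donor Angeli's salt in diabetic vessels and fails in healthy ones. Your pattern can therefore appear with the very same donor acting in both groups. EDTA brings back inhibition in the healthy arteries.

Perfuse every bed with Krebs containing EDTA. The conventional 26 µM or so is a place to begin, and you may need to adjust it.

The rescue isn't established for HNO made by the tissue, and a whole bed is a different preparation, so validate each group separately. Run full Angeli's salt dose-response curves with and without 3 mM cysteine in that perfusate. Look for displacement towards higher doses or a smaller maximal pressure fall, as either is sufficient.

Then assess acetylcholine likewise, reading inhibition as support for HNO rather than proof. Make the case for a changed mediator only if the group difference persists while both groups pass the donor check.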